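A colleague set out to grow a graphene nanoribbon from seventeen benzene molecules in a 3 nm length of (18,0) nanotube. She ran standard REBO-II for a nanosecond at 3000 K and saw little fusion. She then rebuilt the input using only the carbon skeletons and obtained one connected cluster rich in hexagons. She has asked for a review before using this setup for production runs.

Check the cluster's shape, because cages contain hexagons too. Her rerun identifies C–H chemistry as the obstacle, but carbon without hydrogen to cap its edges tends to close up. She should restore all the hydrogen and loosen it slightly, changing the attractive C–H exponent from 1.4344 to about 1.54 Å⁻¹, which gives a 3.8 eV bond. The margin is small, so she should try 1.50–1.57 in increments of 0.01. An acceptable product combines plentiful hexagons with flatness and around 0.3 bound hydrogens per guest carbon. Bare, curled products call for a lower exponent.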